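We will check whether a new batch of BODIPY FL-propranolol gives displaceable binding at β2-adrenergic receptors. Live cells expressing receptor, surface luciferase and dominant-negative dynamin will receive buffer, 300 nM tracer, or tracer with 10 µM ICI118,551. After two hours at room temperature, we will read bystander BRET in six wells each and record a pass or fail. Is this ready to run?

Review. A compound left on living cells can alter the capacity to give a signal, as well as the binding under test. That is relevant to this pair: at room temperature, low ICI118,551 concentrations increase BRET even with endocytosis inhibited, possibly because more receptors reach the surface. Full competition curves then acquire a hump.

For added receptors to raise the signal, however, tracer must be able to occupy them. Your only competitor concentration is 10 µM, about a thousand times the IC50, so any newcomers will be blocked along with the rest. Receptor numbers may well change, but that cannot reverse your verdict on displacement.

Run it as written. Subtract the buffer ratio, and pass the batch if tracer gives a clear signal that the competitor reproducibly lowers, allowing for a nonspecific remainder that cannot be displaced.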